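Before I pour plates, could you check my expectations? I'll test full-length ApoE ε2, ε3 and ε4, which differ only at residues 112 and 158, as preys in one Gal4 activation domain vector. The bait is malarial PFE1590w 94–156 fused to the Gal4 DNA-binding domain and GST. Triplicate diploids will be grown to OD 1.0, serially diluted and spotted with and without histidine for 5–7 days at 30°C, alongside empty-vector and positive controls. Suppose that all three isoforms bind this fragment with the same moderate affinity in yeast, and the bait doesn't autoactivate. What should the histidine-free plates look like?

In this assay, binding brings the Gal4 activation domain to the promoter and switches on HIS3, so growth without histidine depends on how much bait–prey complex forms in the nucleus. That reflects both affinity and the amount of each fusion present.

So I'd ask whether one isoform could accumulate enough more than another to make equal binding look unequal. All three come from the same vector, with the same promoter and fusion junction, and they differ at only one or two of 299 residues. ApoE4 is somewhat less stably folded than the others, so a small difference in level is possible. But serial spotting is a coarse readout, and shifting the endpoint by a whole five- or tenfold dilution would probably take a severalfold difference in protein. I see little reason to expect that from such similar constructs, so it doesn't alter my prediction.

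Your histidine-free plates should show growth for ε2, ε3 and ε4 alike, fading out at about the same dilution, with similar colony sizes across the triplicates by days 5–7. With moderate affinity, they will probably be weaker than a strong positive control and may stop a dilution or two earlier than their own spots on histidine. The empty-vector pairings should show nothing beyond perhaps a faint film in the densest spot, while everything should grow evenly with histidine. Go ahead and pour them.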